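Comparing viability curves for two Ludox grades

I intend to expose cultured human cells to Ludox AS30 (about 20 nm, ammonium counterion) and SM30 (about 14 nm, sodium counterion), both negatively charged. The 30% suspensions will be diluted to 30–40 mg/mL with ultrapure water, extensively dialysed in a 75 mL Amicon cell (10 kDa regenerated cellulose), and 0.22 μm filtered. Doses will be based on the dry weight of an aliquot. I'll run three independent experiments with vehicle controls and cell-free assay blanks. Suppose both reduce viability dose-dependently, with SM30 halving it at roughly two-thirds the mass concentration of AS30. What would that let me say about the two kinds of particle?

The grades differ in counterion as well as size, so the first question is whether something in the liquid could explain the gap. Ammonium can harm cells, and alkalinity or soluble additives could contribute too. However, these pass through a 10 kDa membrane while the particles are retained. After extensive dialysis and dilution into buffered medium, residual ammonium should be far below the millimolar levels usually needed for toxicity. It would also make AS30 more toxic, the opposite of your result. Losses on the membrane or filter won't distort doses provided you dry an aliquot of the final filtered stock.

The more important consideration is what equal mass means. For spheres of the same density, surface area per gram varies inversely with diameter, so SM30 has about 20/14, or 1.4 times, the area of AS30. Two-thirds of the mass therefore supplies about 0.95 times the area, although it contains roughly twice as many particles. Since silica damages cells largely through surface interactions, that is enough to account for the whole difference.

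Aggregation and protein adsorption in culture medium could also change how much of each grade reaches the cells. These may shift the absolute potency considerably, especially with serum, but two similarly charged silicas should be affected broadly alike. Measuring size in the exposure medium would check that, and it bears more on the explanation than on the observed ranking.

You could say that both particles reduce viability and that SM30 is about 1.5 times as potent by mass in these cells and conditions, while the two are about equally potent per unit of nominal surface area. Plot the curves both ways, using measured specific areas if available. The result is consistent with toxicity governed by surface area, although two grades cannot establish a general size law, and it gives no evidence that SM30's surface is intrinsically more harmful.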